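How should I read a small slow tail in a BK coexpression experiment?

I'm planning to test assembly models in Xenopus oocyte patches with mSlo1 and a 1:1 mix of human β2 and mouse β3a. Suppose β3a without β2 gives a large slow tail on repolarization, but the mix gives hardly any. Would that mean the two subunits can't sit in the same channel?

No, they can coassemble. A small tail is expected because β3a is underrepresented in oocytes that also express β2, whose cRNA is roughly six times as effective at populating channels.

To gauge this, compare the slow tail before trypsin in the 1:1 mix with that from the same saturating β3a dose alone. Normalize each to its outward current after complete digestion. Unbiased incorporation predicts about half the β3a-alone tail or more, and much less indicates bias.

Tail size won't settle the assembly question, though. For that, use equal weights of β2 and α, with β3a at 4, 8, 12 and 24 times the β2 dose, all from the same stocks and oocyte batch. Measure how quickly trypsin removes inactivation in inside-out patches, taking digestion time constants from each subunit expressed separately.

Most importantly, replace the injected β2 fraction with p = sQ2/(sQ2 + Q3). Q2 and Q3 are the β2 and β3a doses, and s is β2's advantage. Compare your models after fitting each to the whole series with one common s.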